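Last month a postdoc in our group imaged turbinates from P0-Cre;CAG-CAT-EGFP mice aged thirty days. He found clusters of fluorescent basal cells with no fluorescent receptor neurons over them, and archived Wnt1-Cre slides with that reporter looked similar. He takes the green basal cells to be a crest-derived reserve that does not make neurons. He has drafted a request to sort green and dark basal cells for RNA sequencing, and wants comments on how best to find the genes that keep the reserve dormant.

The sequencing should wait until he knows whether these cells really make no neurons. His only evidence is missing fluorescence in their expected progeny, which is also how reporter failure looks. The archived slides add little, because CAG-CAT-EGFP can light up neighbouring cell types and omit receptor neurons with either driver. When P0-Cre is read through ROSA26-lacZ, part of the neuronal population is labelled. He could obtain a convincing gene list for a dormancy that does not exist.

I recommend revising the request as follows.

1. Make P0-Cre with ROSA26-lacZ the main experiment, keeping the present cross beside it. Changing the reporter's locus and promoter is the step most likely to alter his conclusion.
2. Establish when a negative counts. Activate each reporter with an early ubiquitous Cre, then determine at thirty days what fraction of each marker-defined population is labelled. If neurons fall well short of complete labelling, their darkness cannot support dormancy. Recombination must also work at the time his Cre acts, so any later or inducible tracing of basal cells needs its own control at that stage, with a ROSA26 comparison.
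3. Use antibodies for both proteins, combining OMP staining with tyramide-amplified anti-β-galactosidase. Define background from Cre-negative tissue handled identically.
4. Examine many levels of the nose to catch isolated clusters, and present fractions for each mouse, reporter and cell type.
5. Where reporters differ, run genomic PCR on sorted nonfluorescent neurons. An excised stop cassette shows that expression or detection failed. A retained cassette does not show that Cre was never there.
6. Support the term "crest-derived" with Wnt1-Cre on the validated reporter, a check for epithelial Cre expression and, if feasible, tracing without Cre.

Findings elsewhere are mixed and the mechanism is unsettled, so he needs this comparison in his own animals. Sequencing for dormancy genes becomes reasonable if a validated reporter still shows labelled basal cells without neuronal progeny.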